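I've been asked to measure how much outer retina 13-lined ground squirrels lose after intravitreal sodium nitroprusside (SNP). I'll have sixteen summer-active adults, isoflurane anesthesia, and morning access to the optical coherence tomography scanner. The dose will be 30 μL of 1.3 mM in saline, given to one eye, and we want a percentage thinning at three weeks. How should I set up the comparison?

The handiest reference would be the other eye, injected with saline. But then my treatment and my control would live in one body. That works only while the effect stays local, because any harm that reaches the reference gets subtracted from the answer.

Here the saline eye would define normal thickness. If it lost 20% while the treated eye lost 40%, I'd report 25%. If both lost the same amount, I'd call a damaged animal a nonresponder.

At this concentration, SNP can in fact injure a squirrel's opposite eye. The evidence is limited and the mechanism unknown, so I have no correction factor to use. I need controls that never receive the drug.

I'll randomize some squirrels to saline in both eyes, balancing age, and give the rest SNP in one and saline in the other, allowing for some not responding. Both eyes get volume scans at baseline and on days 1, 3, 7, 14 and 21, measured at several registered locations. Each eye's loss will be 1 − day 21 thickness/baseline thickness. The drug effect will be mean loss in SNP eyes minus mean loss in control animals, counting each animal once. Then I'll compare the fellow eyes with those controls too, as an outcome of their own.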